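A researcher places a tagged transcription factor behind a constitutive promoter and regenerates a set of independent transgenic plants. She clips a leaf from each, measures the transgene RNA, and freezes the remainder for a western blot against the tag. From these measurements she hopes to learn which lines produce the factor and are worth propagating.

A band reflects the balance between synthesis and destruction. If a tissue holds an amount of transcript m, translates it at rate s per transcript, and degrades protein P with rate constant k, then dP/dt = sm − kP. At steady state, P = sm/k.

The promoter keeps m high, but k can differ between tissues. Rapid turnover can therefore push leaf protein below detection while the same plant accumulates it elsewhere. A reasonable place to expect accumulation is where the factor normally works. She should find the organ and stage where the native gene is most active, and compare her lines there. This guide rests on limited, qualitative evidence, so she should first blot that organ beside leaves and matching nontransgenic samples.

The equation also supplies a test, since lowering k should raise P while synthesis continues. That requires living cells, and inhibitors in extraction buffer come too late. She should incubate leaf protoplasts from a blank line with the proteasome inhibitor MG132 at 50 µM, or DMSO alone, sampling at zero, two and four hours. An MG132-dependent band points to proteasomal degradation.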